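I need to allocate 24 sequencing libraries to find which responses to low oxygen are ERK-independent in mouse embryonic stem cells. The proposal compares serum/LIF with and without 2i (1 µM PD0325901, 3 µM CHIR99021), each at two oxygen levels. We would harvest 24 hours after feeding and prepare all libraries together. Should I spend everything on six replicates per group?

Library batch effects would be the usual concern, but there will be only one batch.

My gene list, however, is defined by a condition in which a pathway is assumed silent. If it is merely quieter, sensitive responses will still fire. I'm reminded of Haloferax, a microbe in which a leaky gene switch yields fluorescent spots as often as induction does, probably because each spot needs little protein. Genes needing little ERK would be my spots. They would land on the independent list, and extra replicates would only make me surer of the error.

In fact, 2i cannot be assumed to keep ERK off. CHIR can bring its phosphorylation back from around hour eight, whereas PD alone holds for 24 hours and abolishes the Nanog autorepression that survives 2i.

Other groups' findings vary, so I'll first blot phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours. Then, after two passages of adaptation, I'll run three replicates at both oxygen levels in four serum/LIF media: no inhibitor, PD, CHIR and both. I'll judge independence from PD alone.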